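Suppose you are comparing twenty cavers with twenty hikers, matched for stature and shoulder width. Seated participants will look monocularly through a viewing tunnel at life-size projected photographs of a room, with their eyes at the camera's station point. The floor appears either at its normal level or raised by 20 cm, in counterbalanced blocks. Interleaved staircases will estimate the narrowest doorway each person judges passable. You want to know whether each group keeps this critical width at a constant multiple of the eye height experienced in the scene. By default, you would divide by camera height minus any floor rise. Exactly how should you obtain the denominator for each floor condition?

The hypothesis concerns experienced eye height, whereas camera height minus floor rise gives geometric eye height. The two agree if observers see their own eye level at the photograph's true horizon.

Viewing from the station point preserves the original visual angles, so perspective distortion is not a concern. Monocular viewing through a tunnel suppresses cues to the screen and hides the real floor, limiting the influence of seated height. Matching handles body size, and counterbalancing handles order. None of these, however, fixes where eye level appears to lie. That judgment draws on both bodily signals and visible room structure, so it may shift when the floor rises, and it may shift differently in people accustomed to caves.

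Small shifts would matter. For illustration, with a camera at 160 cm and a doorway 4 m away, raising the floor gives a nominal eye height of 140 cm. If apparent eye level also rises by one degree, or about 7 cm at the doorway, the experienced value is 147 cm. A third of the manipulation has disappeared, and someone maintaining a perfectly constant ratio would appear to increase it by 5 percent. The default therefore risks turning a difference in perceived eye level into an apparent difference in passability scaling.

The denominator should instead be measured for each participant in each floor condition. With the same viewing arrangement, have the participant adjust a marker in the plane of the doorway until it appears level with their eyes, averaging several settings that start alternately above and below. Convert that position to scene height using the same scale as the doorway width. The denominator is the marker's height above the visible floor at the doorway: its height above the original floor in the normal condition, and that condition's own setting minus 20 cm in the raised condition. Divide each person's critical width by the corresponding value.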